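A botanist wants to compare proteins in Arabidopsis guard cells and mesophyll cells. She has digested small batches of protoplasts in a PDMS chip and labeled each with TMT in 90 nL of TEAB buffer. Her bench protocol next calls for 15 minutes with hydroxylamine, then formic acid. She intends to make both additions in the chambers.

**What could go wrong?** Within PDMS, that reagent sequence can generate bubbles and darken channels, obstructing sample flow.

**What should she do instead?** She should add 30 nL of 200 mM Tris at pH 8, whose amine consumes spare TMT, and shake for one hour because chambers mix slowly. Adding 120 nL of 10% formic acid then gives 5%.

**Must the bicarbonate buffer go too?** No, changing the quencher avoids the trouble even with TEAB present. Support is limited to one platform, so she should confirm that a sample-free chip remains clear.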